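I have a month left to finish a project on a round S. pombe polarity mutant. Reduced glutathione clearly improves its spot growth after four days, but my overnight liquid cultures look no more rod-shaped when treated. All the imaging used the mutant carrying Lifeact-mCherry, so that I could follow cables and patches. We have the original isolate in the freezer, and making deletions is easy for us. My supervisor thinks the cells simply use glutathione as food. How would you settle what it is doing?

Thaw the original isolate and compare its shape with the tagged strain's. Lifeact can itself partly normalize a mutant, so both imaged groups may have started partly rescued. Abnormal patches do not exclude this. The evidence rests on one mutant, which makes your own comparison essential.

Grow wild type and mutant, each tagged and untagged, with and without glutathione. Confirm that growth improves in these liquid cultures, since plate rescue may not carry over. Using calcofluor, score septal width, curvature, number and intensity separately. Per replicate, calculate untreated minus treated width, then subtract the tagged value from the untagged value and give a confidence interval. If the tag changes baseline or response, use untagged cells and phalloidin.

Next, delete a glutathione-degrading enzyme in the untagged mutant and measure growth across twofold dilutions. Needing more glutathione supports nutrition, stronger rescue suggests the intact molecule acts, and no change is ambiguous. Image at an effective dose, because a shape response may appear only now. Include untreated double mutants, as the deletion alone may help.

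Finally, supply the breakdown products and separately delete the importer. If intact glutathione acts inside cells, the products should rescue poorly and importer loss should abolish rescue.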